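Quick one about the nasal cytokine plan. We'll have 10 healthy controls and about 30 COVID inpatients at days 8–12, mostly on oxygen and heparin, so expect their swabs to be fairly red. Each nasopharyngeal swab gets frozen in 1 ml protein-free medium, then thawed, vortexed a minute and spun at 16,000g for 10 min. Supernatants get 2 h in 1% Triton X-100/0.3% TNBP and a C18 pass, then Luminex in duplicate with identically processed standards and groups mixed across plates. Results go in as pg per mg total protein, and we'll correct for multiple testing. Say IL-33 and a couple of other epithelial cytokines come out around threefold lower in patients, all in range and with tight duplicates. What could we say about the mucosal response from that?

The reported value is a ratio, so a threefold fall could mean less cytokine or three times as much protein. The redness of the patients' swabs makes the second possibility important. Oxygen dries the nasal lining and heparin promotes bleeding, so blood will enter mainly one group. Freezing the swab before spinning lyses its red cells, releasing haemoglobin that stays in the supernatant along with plasma proteins.

Whole blood contains roughly 200 mg of protein per ml, so just 5 µl adds about 1 mg. If a clean swab yields roughly 0.5 mg, that alone triples the denominator, and a fairly red swab could easily carry that much. Blood should add proportionally far less of these epithelial cytokines. Inflammatory plasma leakage and extra mucus would push the ratio the same way. Several cytokines falling by a similar factor is just what a shared, inflated denominator would produce.

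Losses during detergent treatment and the C18 pass are a smaller concern. They would have to differ about threefold between groups, and identically processed standards cover the common loss, although spiking bloody and clear samples would check for matrix effects. Tight duplicates, mixed plates and multiple-testing correction do nothing about the added protein.

The result would therefore not show a suppressed mucosal response. The likeliest explanation is dilution by blood protein, with the true epithelial output possibly unchanged or even raised. Examine pg per ml of eluate and total protein separately, and measure haemoglobin in an aliquot taken before the detergent step. Similar pg per ml with threefold higher protein would point to the artefact, whereas a deficit persisting per swab and in samples with little blood would support a real reduction. For new collections, use gentler absorptive strips, or remove intact cells before freezing, treating both groups alike and remembering that plasma protein will remain.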